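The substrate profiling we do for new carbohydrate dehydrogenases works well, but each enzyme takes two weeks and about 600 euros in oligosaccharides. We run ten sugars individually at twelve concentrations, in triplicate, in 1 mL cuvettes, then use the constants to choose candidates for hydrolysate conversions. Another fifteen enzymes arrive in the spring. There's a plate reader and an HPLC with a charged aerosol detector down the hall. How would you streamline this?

I'd pool the ten sugars and run one competition time course per enzyme on the HPLC, keeping full kinetics for the best two or three. That measures preference in a mixture, which is what matters in a hydrolysate. Individual constants can miss it, since an enzyme with similar kcat/Km values across a series may still take the longer chains first.

Start with 0.2 mM of each sugar in 200 µL, at process pH and temperature, in a volatile buffer such as ammonium acetate. Use your process acceptor and regeneration system if possible, or supply excess acceptor, for example 3 to 5 mM benzoquinone. Set the enzyme dose with a quick DCIP plate assay, then sample duplicates at 0, 5, 15, 45, 120 and 360 minutes alongside a control without enzyme. Quench 20 µL into acetonitrile, checking that your longest sugars stay dissolved. Each reaction uses only tens of micrograms of each sugar.

Separate on an amide HILIC column and follow substrate loss, using calibration curves because the detector response is nonlinear. Plot the log of each sugar's fraction remaining against that of a reference sugar. The slope is their selectivity in that mixture, most reliable at about 20 to 80% conversion. One plate reader curve for the reference then lets you compare absolute activity between enzymes.

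The main job is making sure that sugars and oxidized products don't overlap. Split coeluting isomers into two or three pools sharing the reference, and inject a fully reacted sample to locate the products. Validate this before spring with two enzymes you've already profiled. If the slopes differ from your old kcat/Km ratios, check that sugar plus acid stays constant for each chain length. If it does and the difference repeats, go by the mixture. After that, I'd budget about two days per enzyme, mostly unattended injections.

Pooling won't give separate kcat and Km values or reveal inhibition at process loadings, so test the finalists on real hydrolysate at working concentration for 24 hours, following each chain length during partial conversion too. That also exposes poor stability.

If separation or HPLC time becomes the bottleneck, screen the sugars individually at one low and one high concentration in 100 µL wells, in duplicate. That is 40 wells per enzyme and about 1% of your present assay volume.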